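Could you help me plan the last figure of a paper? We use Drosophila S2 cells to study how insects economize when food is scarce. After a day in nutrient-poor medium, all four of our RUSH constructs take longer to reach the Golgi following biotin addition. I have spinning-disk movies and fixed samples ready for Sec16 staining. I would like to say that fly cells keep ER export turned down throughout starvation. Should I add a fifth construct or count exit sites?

Neither would establish that claim. Your constructs all need biotin to get in and the hook to let go, so starvation could delay all four without touching export. Exit-site numbers, like COPII levels, can decline while transport recovers. Put your effort into two independent assays.

First, build a fluorescent secretory cargo carrying self-aggregating mutant FKBP, which you release with 50 µM of the synthetic ligand SLF. Confirm that retention and release work in fed S2 cells.

Second, follow a native protein that needs no trigger. You could knock a SNAP-tag into the fly ERGIC-53 homologue, image every few seconds with inclined illumination, and compare initial brightening slopes of new peripheral puncta aligned at appearance. This only approximates export because the protein recycles. Flies organize their early secretory pathway differently, so check that you can track such puncta.

Run both beside RUSH in fed cells and after 2 and 24 hours of starvation. The early point tells you whether each assay can see a slowdown. The late point matters because, in human cells, both alternatives can return to normal while RUSH still lags. Support for that is narrow, and you need your own time course.

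Add triggers in whichever medium the cells already occupy. For released cargoes, record intensity G about once a minute until it peaks, using a Golgi marker to find the scattered stacks. Fit (G − Gbaseline)/(Gmax − Gbaseline) = 1 − exp(−kt) and take ln(2)/k as the half-time. Allow a lag if the residuals call for it. Aim initially for about 20 cells per condition and three independent experiments, giving each assay its own starved-to-fed ratio and confidence interval.

Your claim stands if all three remain slow. If only RUSH does, describe a cargo- or assay-specific effect. Raising biotin until kinetics plateau in each medium is then a sensible, though untested, follow-up.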